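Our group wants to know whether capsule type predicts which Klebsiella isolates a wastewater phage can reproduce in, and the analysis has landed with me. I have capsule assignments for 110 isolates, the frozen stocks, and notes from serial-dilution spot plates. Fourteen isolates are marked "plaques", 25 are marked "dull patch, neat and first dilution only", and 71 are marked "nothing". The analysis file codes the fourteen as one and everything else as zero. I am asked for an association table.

Before testing any association, I must find out whether the phage multiplies in broth on those 25 isolates. Their zeros are assumptions. A dull patch can reflect capsule digestion, abortive infection or lysis from without, but it can also hide replication that never spreads into a plaque. If missed hosts cluster in one capsule type, I could wrongly conclude that the phage cannot use that type. Recoding all 25 as hosts could instead give me a table of depolymerase activity.

My plan is as follows.

1. I will restore three categories: plaques, zone only and no effect. The fourteen plaque formers need no further proof.
2. I will grow each zone-only isolate to exponential phase, add about 0.1 phage per cell, and measure the starting titre. A small inoculum makes new phage easier to detect.
3. I will shake the cultures at 37 °C for 24 hours. My controls will be phage without cells, phage with its propagation strain, and each isolate alone in case it releases its own phages.
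4. I will remove the bacteria and count plaques on the propagation strain.
5. I will compute log10(final titre / starting titre) for two independent experiments, each in duplicate. A rise must recur and exceed both titration error and any cell-free change. Close calls get another run.
6. I will code amplifying isolates as hosts identified in broth, label the others "no amplification detected under these conditions", and then tabulate against capsule type.

Perhaps only a minority will change, though the evidence is too limited to predict a rate. With just fourteen known hosts, even a few could matter. If the table is needed sooner, I will show the 25 as undetermined. I will also state that the 71 unaffected isolates were assessed only on plates, and that amplification does not establish growth suppression.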